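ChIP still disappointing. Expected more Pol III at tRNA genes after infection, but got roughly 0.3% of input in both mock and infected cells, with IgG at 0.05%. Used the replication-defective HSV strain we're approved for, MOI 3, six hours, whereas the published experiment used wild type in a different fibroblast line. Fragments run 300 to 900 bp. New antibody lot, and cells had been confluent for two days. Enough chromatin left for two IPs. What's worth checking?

I'd suspect the biology first, since sixfold over IgG suggests the ChIP is working, if modestly. Save the chromatin until you've compared pre-tRNA levels in mock and infected cells by RT-qPCR.

1. The strain may not induce Pol III. Check which gene it lacks. A polymerase-null virus, or one lacking all immediate-early expression, can fail to raise pre-tRNAs, while a nonreplicating ICP4 mutant can raise them like wild type, possibly because it makes more viral RNA overall. Stain for a viral protein your strain still makes, and try MOI 10 if many cells are negative.
2. Confluence represses Pol III and may blunt the response. Repeat at 70 to 80% confluence, sampling at 6 and 12 hours.
3. The new lot may be weak. Run a gene-free region on your existing ChIP DNA, which should sit near IgG.
4. Your fragments are a little long. Aim for 200 to 500 bp next time, though this is unlikely to hide an increase.

If pre-tRNAs rise, spend the two IPs on mock and infected chromatin with the old lot or another validated Pol III antibody, at the published loci. Transcription can rise without much change in occupancy, so flat ChIP could be real.

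If they stay flat in well-infected, growing cells, ask a lab approved for wild type for RNA and fixed chromatin from your cell line. Have them include an ICP4 mutant before you conclude that the response needs replication.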